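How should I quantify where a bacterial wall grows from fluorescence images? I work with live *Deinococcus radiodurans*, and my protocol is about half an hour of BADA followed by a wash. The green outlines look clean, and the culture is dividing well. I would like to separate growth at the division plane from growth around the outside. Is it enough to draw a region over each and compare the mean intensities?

No, because intensity only reports growth where the probe gets incorporated. You might expect a double-layered septum to be brightest, but with your organism and protocol it stays essentially dark while growing. Nobody knows why.

Measure changes in length instead. Include Nile Red at 15 µM for the last 15 minutes of labeling so that you can see every septum. Wash, image some cells, and let the others grow for one doubling before imaging them.

Stick to freshly separated, symmetric pairs with no new ingrowth, about 40–50 each time from independent cultures. In the first images, record a single cell's green wall and red-only septum. In the second, that old septum has become exposed surface, so record green and red-only lengths around the daughter pair, ignoring its new partition. Use Mann–Whitney tests to see which lengths rose. Green tracks peripheral wall, and red-only tracks septum-derived wall.

This assumes normal doubling and a label that stays put. The dark-septum pattern rests on little evidence, so check your starting channels separately, and check again if you switch probe or species.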